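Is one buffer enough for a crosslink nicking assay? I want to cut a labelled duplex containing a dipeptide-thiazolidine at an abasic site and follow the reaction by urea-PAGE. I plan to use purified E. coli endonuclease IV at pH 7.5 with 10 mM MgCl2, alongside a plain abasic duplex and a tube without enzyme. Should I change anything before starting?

Your plan is fine. A second buffer matters with human APE1, which barely cuts this adduct under your conditions, mainly because of the high magnesium, but cuts it slowly at 0.1 mM MgCl2 and pH 6.8. E. coli exonuclease III has the same preference.

Your enzyme, however, is endonuclease IV, which incises the dipeptide adduct in standard buffer. Keep the heat-labile substrate cool during preparation, run the two controls you describe, and measure loss of the adduct band against the enzyme-free tube. Go ahead with your single buffer.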